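Even in glycerol, crude yeast membranes can lose much of their proton pump activity during frozen storage. Other enzymes keep giving a signal in the assay, so the preparation seems serviceable. Cold that is meant to preserve a mixture can thus deplete one component while hardier ones conceal the loss.

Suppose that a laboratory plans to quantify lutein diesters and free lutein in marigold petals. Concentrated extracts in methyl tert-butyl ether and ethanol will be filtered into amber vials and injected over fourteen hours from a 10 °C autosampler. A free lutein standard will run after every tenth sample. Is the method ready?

Not until the long cold wait has been tested. The diesters correspond to the pump, and free lutein to the reassuring background enzymes. A close relative, zeaxanthin dipalmitate, can lose roughly a tenth of its signal hourly at 10 °C in this solvent, probably by crystallizing. If lutein diesters follow suit, late samples will read low while the standard passes.

Chilling can be the largest error for such apolar esters, so start with a 20 °C tray and use 0.1–0.2% butylated hydroxytoluene during extraction against oxidation. Since each ester needs its own test, inject the strongest extract hourly for fourteen hours and plot each peak against time. If only the diesters decline, dilute the extract or add more ether, and test again.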